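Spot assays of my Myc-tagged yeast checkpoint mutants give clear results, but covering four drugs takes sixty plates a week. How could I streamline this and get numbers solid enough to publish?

I'd move to growth curves in 96-well plates and keep spots for one representative figure.

1. Find the doses first, running a twofold series of each drug against the Myc-tagged wild type and a sensitive mutant. Keep three that separate them.
2. Dilute log-phase cultures to an OD600 of 0.05 in 150 µL. Read every 15 minutes for 24 to 48 hours at 30°C with shaking, filling the outer wells with medium to limit evaporation.
3. Include solvent controls, the untagged parent, the Myc-tagged wild type and a checkpoint null on every plate, since the tag itself can cause sensitivity. A tag that looks harmless on one drug may not be on another, so keep these controls for all four and report any cost for each.
4. Divide each area under the curve by that strain's untreated value, which corrects for slow growth. The free R package Growthcurver calculates the areas.
5. Run duplicate wells on three separate days, ideally with two independent isolates. Treat days as your replicates, plot each one, and compare mutants with the tagged wild type by ANOVA with Dunnett's test.

Check one drug against your spots before switching, because checkpoint mutants can keep gaining mass after losing viability. For the same reason, back your main claim with colony counts after acute exposure.

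If you have no suitable reader, or liquid results disagree, pin strains in quadruplicate onto rectangular agar plates at 384 density and measure colony sizes with SGAtools.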